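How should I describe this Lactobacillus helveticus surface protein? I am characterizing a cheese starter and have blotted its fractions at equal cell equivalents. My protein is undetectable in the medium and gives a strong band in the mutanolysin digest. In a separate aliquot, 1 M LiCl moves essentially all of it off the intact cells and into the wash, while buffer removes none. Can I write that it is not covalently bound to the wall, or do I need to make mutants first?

A salt wash disrupts non-covalent interactions but does not cut a covalent link to peptidoglycan. Trouble arises when a protein resists washing and appears only after wall digestion, because tight binding and covalent anchoring then look alike. That case needs a sortase-null strain, a sorting-motif mutant or chemical evidence.

Your protein leaves intact cells in LiCl, so the ordinary reading holds and you need no mutants. The digest band is expected, since removing the wall also frees whatever was bound to it. Describe the protein as LiCl-extractable and non-covalently associated with the cell surface.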